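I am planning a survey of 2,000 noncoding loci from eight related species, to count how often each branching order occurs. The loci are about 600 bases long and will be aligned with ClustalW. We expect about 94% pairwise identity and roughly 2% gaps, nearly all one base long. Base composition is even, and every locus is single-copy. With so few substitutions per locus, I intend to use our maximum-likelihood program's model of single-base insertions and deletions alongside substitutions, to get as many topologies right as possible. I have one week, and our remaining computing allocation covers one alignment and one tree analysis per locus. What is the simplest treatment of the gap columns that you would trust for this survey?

At 94% identity, a 600-base locus has about 600 × 0.06 = 36 differences per pair, and short internal branches may carry only one or two changes. Adding indels is therefore attractive. Their length suits your model, which would otherwise count one long gap as several events. Paralogy is unlikely with single-copy loci, composition is even, and saturation is negligible at this divergence.

However, an indel model run on a fixed alignment takes each gap's position as an observation, whereas yours will be inferred by ClustalW. It builds a guide tree from pairwise distances, aligns in that order, retains earlier gaps and favors placing new ones where gaps already exist. Where placement is ambiguous, shared gaps can therefore reflect the guide tree, and the likelihood program would count them as fresh evidence for it.

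Does high identity remove that concern? Most of each alignment should be right, and many gaps will be real signal. But the loci where gaps change the answer are those with few decisive substitutions, where the guide tree is also least reliable. One or two misplaced gaps could decide such a locus. Nor would 2,000 loci necessarily average this away, since distance trees can repeatedly favor certain groupings, such as slowly evolving species. That risks shifting the very frequencies you want to measure.

Estimating alignment and tree jointly, or realigning under different guide trees, would address this, but neither fits your allocation. Deleting every gapped column discards usable substitutions in the other species. Treating gaps as missing keeps those and removes the gaps' direct vote, although some misaligned bases will remain.

I would keep the columns, treat gaps as missing data, and run a substitution-only model with the indel model switched off. Expect somewhat fewer resolved trees, but more trustworthy counts. I am fairly confident this is the safer choice, though the size of the guide-tree bias in your data is unknown. As one precaution, record effectively zero-length or unsupported branches as unresolved, so that arbitrary tie-breaking is not counted as a branching order.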